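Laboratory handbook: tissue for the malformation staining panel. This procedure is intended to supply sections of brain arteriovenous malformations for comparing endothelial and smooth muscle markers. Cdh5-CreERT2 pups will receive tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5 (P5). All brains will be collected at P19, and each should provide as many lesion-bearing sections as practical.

Use the stated 1×10⁹ GC. It produces dozens of lesions and shortens survival, which makes it unsuitable for keeping adults with a few malformations. That work starts at 3×10⁷ GC. Here collection is two weeks after injection, and abundant lesions are the aim.

1. Dilute the stock to deliver 1×10⁹ GC per pup. Do not substitute an ordinary delivery dose, since 6×10¹⁰ GC kills by P20.
2. Inject retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously to activate Cre.
3. Give control pups empty vector and tamoxifen. They develop no lesions and provide normal vessels for comparison.
4. Check weight and behaviour daily, applying the approved humane endpoints, because these pups will carry a heavy lesion burden.
5. Perfuse and fix at P19, and section the whole brain, as lesion positions vary.
6. Record which mouse supplied each section, since lesions from one brain are not independent replicates.

Schedule the litters at 1×10⁹ GC, with collection on P19.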